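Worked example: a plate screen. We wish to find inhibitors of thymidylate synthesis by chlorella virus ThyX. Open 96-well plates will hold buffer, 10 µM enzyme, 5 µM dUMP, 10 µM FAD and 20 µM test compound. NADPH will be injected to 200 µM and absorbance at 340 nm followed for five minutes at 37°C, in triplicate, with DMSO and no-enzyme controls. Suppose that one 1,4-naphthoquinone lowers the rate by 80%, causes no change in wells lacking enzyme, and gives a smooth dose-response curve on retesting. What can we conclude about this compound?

Let's imagine that this hit later fails to inhibit thymidylate synthesis, and work backwards. Our wells contain no methylenetetrahydrofolate, so they make no thymidylate. We are watching NADPH reduce the enzyme's flavin and oxygen reoxidise it. A compound that blocked only the oxygen step would pass every control and could leave synthesis intact.

How likely is that? Both reactions use the same flavin and the same reduction by NADPH, and dUMP, which stacks against that flavin, stimulates the oxidase reaction. Blocking that pocket or flavin reduction should hit both. To mislead us, the compound would have to exclude tiny oxygen molecules while still admitting NADPH, dUMP and folate. That is possible, but much less likely than a flat quinone simply occupying the pocket.

We might also suspect the quinone's own chemistry, since no-enzyme wells cannot reveal reduction by ThyX. But accepting electrons and passing them to oxygen would tend to speed NADPH consumption, whereas we see an 80% fall. Direct reaction with NADPH should have appeared without enzyme, and a constant colour would shift the baseline without changing the slope.

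So we can conclude that the compound inhibits ThyX's NADPH oxidation and very probably inhibits thymidylate synthesis too. We should advance it and confirm by measuring dTMP formation or tritium release with folate present. We shouldn't yet assign a mechanism or an affinity, because with 10 µM enzyme the curve may largely reflect titration of sites.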